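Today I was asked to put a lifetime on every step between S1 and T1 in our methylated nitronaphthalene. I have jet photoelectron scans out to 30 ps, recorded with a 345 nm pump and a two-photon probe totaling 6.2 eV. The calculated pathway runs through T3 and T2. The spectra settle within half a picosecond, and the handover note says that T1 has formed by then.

Settled spectra could also conceal a lingering triplet. Ionization tends to preserve the hole, so a deep one might require a cation state we cannot reach.

I will calculate every state's configuration, especially any triplet lacking a low singlet analogue, and strip off the excited electron to identify its cation. Then I will evaluate eKE ≈ 6.2 eV − [E(cation) − E(state)] at that state's geometry. Anything near or below zero is suspect, though unproven. For those states, I will arrange transient absorption at our pump wavelength, or extreme-ultraviolet probing, before calling any step fast.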